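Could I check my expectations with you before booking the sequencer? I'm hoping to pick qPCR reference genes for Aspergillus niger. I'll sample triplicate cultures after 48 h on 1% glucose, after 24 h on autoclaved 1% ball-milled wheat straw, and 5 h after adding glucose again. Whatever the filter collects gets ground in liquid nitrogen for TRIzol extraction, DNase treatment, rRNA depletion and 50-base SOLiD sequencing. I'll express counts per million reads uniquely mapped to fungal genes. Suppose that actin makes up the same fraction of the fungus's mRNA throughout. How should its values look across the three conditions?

The filter will collect straw along with the mycelium, so my first thought is whether wheat RNA could dilute the straw samples and make actin appear to drop. For that to happen, a good deal of it would have to survive and then enter your denominator.

Straw is dead, dried tissue whose RNA was largely degraded during senescence and storage. Yours will also have been milled, autoclaved and left for a day with a fungus that secretes nucleases, so what remains should be tiny beside the RNA from living hyphae. You are also dividing by reads uniquely mapped to fungal genes. Wheat fragments would very rarely map there at 50 bases, even for a conserved protein like actin, because the nucleotide sequences have diverged considerably. At worst, they would cost you a little sequencing depth.

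That leaves the arithmetic. Counts per million track a transcript's share of the counted pool, and actin's length is the same in every sample. Straw will strongly induce cellulases and hemicellulases, and glucose will repress them again, but your assumption of a constant actin fraction already allows for those shifts.

Actin should therefore give about the same counts per million on glucose, on straw and after glucose add-back, with ordinary scatter among the triplicates. That flat profile would make it a sensible reference candidate for your qPCR.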